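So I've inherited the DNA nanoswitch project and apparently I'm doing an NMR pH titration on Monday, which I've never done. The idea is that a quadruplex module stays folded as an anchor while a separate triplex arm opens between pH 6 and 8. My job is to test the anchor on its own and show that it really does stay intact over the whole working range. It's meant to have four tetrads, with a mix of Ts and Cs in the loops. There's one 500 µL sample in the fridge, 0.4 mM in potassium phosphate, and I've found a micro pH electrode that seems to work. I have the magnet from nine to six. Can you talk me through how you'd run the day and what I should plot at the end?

I'd record proton 1Ds at five pH values across your range plus a reference at pH 5, then return to the start to check reversibility. Four tetrads should give sixteen iminos at roughly 10.5 to 12 ppm. Some may overlap, so count by area against a resolved one-proton peak.

1. Beforehand, prepare 0.1 and 0.5 M HCl and KOH, and practise on matching buffer to learn the volumes. Make sure the sample contains 5 to 10% D2O and a little DSS.

2. From nine to half past ten, calibrate the electrode, measure the starting pH and set up at the switch's working temperature. Use WATERGATE or excitation sculpting, since presaturation weakens iminos. Try 256 scans, a 2 s delay and a 25 ppm window.

3. Allow an hour each for pH 5, 6, 6.5, 7, 7.5 and 8. Adjust in a microtube with 0.5 to 2 µL additions, mixing immediately and logging volumes. Equilibrate for ten minutes, reshim, acquire with identical settings and remeasure the pH. Don't reanneal, since that can change the fold.

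4. Use the remaining time to repeat the starting pH.

Plot stacked imino spectra, plus shifts and DSS-normalised integrals against pH. A persistent pattern with no new aromatic signals supports an intact anchor.

Fading iminos alone don't prove unfolding, because base speeds water exchange. Also, if loop cytosines pair over an outer tetrad, their protonation exchange may hide its iminos across much of your range, even in the cold, making four tetrads look like three. Sixteen at pH 5, with the same aromatic peaks traceable throughout, would suggest that the tetrad is only hidden. If some iminos fade or are missing, check the aromatics, then confirm with CD and UV melts at pH 5, 6 and 8.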